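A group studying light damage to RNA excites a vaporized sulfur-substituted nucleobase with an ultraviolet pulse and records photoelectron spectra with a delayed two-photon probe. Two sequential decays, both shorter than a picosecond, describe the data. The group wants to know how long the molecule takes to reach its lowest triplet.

Ionization mainly removes the excited electron and preserves the hole, so each state's configuration selects a cation state. Energy conservation then gives eKE ≈ E(probe) − [E(that cation) − E(state)], where eKE is the electron's kinetic energy and both states share the excited geometry. A sufficiently deep hole makes this negative. It follows that even a slow, well-populated intermediate can drop out of the fit.

Evaluate this expression for every calculated state, especially triplets lacking a low-lying singlet counterpart. If any value is negative or marginal, add extreme-ultraviolet probing or transient absorption before quoting an arrival time.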